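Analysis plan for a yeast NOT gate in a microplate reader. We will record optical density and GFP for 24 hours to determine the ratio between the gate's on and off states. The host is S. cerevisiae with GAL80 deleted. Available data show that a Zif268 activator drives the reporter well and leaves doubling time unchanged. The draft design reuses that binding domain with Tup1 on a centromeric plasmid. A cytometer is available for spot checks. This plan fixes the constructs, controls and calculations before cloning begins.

The main change to the draft is that the gate will use TetR. Direct fusions of Zif268 to Tup1 or the Sin3 C-terminus can stop transformants from forming usable colonies, even with moderate expression, so there might be nothing to inoculate. Normal doubling with an activator does not address this risk.

The probable reason is silencing at unintended sites. Expected chance matches equal 2G/4^L, where G is genome size and L is site length. For 12 million bases, a nine-base site gives about 90, while a 19-base tet operator gives far fewer than one. This explanation is inferred and the growth evidence is qualitative, so we will check growth ourselves.

1. We will assemble TetR, an SV40 nuclear localisation linker and Tup1 in that order, expressed from the HAC1 promoter.
2. We will drive GFP from TEF1 with four inserted tet operators. That modified promoter without repressor defines the on state, because insertions can change its strength.
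3. We will transform the actual gal80 deletion host, since tolerance of a fusion can vary with background. Colonies must be pickable in two or three days, alongside an empty-vector control, before reader time is reserved.
4. Any zinc-finger version will be built only in parallel and must pass the same check. We will not count on weaker or inducible expression, which is unproven as a remedy.
5. At matched cell density, we will calculate medium-blanked fluorescence per unit optical density and subtract the value for cells lacking GFP. The reported ratio is on divided by off.
6. We will examine the off state by cytometry, because well averages hide subpopulations. Most cells should be dark, with somewhat under a tenth brighter, possibly from plasmid loss.
7. We will accept the gate only if 50 µM tetracycline restores fluorescence across the population.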